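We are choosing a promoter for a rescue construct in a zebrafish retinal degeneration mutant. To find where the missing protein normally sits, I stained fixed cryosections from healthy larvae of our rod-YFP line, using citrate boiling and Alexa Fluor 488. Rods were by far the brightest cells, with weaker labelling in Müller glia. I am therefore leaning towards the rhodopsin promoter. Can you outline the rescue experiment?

Confirm the rod localisation outside the green channel before you clone anything. Your promoter choice rests on brightness that might belong entirely to YFP, which can remain fluorescent after a boil that silences GFP. Adding lithium borohydride would not guarantee its removal.

1. Stain spare sections with a far-red secondary, or stain non-transgenic siblings alongside a rod marker.
2. Process matching sections without primary, including some from the reporter line. Count rods as positive only if the new labelling disappears in these controls.
3. View unstained reporter sections before and after boiling at your original settings, against boiled non-transgenic tissue. The evidence covers few lines and other groups' experience is uneven, so this tells you whether your first images are usable.
4. Check antibody specificity on mutant tissue, if the allele removes the epitope.
5. Choose the promoter from those results. Confirmed rod staining justifies trying rhodopsin, whereas staining confined to Müller glia points towards gfap. If both label, test each construct.

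Then compare photoreceptor survival in mutant siblings with and without the rescue transgene.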